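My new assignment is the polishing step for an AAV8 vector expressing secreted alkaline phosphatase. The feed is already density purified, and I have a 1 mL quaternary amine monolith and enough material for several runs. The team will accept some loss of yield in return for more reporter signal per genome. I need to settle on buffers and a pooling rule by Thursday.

The standard move would be to treat magnesium as an optional stabilizer and clip the back of the full peak. That fails when the unwanted particles sit inside the peak. Full capsids with an outward-facing VP1 N-terminus come through CsCl with the rest, and without magnesium they largely coelute too.

So I'll get the separation first, by making both pH 9.0 buffers 10 mM in MgCl₂. Borrowing 2 mM from an AAV9 method would be a guess for this serotype. I'll dilute the load in magnesium-free starting buffer, wash with the complete version, and raise NaCl linearly to around 250 mM. My rule will be to keep the main full peak, neutralize it immediately, and set aside the peak behind it, whatever its A260/A280.

To identify that material, I'll use an antibody against the VP1-unique region on intact capsids, since deamidation should differ only a little. I'll promise a small benefit at most. Support for lower potency is tentative, so both fractions need a dose series with equal genome inputs.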